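Troponin can rise and return to normal in a dosed mouse before the animal ever looks ill. Probably the injured heart stops leaking and the marker is cleared, so blood drawn during illness misses the damage.

I also read that the standard aortic clip in pregnant rats almost abolishes downstream flow at first. Deficits measured days afterwards are milder, probably through compensation. Neither late reading tells me how hard the intervention initially hit.

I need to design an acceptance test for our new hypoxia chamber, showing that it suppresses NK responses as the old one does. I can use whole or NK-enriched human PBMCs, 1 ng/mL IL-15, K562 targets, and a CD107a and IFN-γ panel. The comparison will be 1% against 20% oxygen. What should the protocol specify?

I'll be judging an intervention after cells have had time to change, and such changes can cancel the signal. The chamber is my dose or clip, though here the reference apparently moves: normoxic cells divide and make less cytokine. A long test could fail a working chamber.

With whole PBMCs, both responses are reduced on day 3. By day 7, CD107a has evened out and IFN-γ has reversed, although killing is still poor. Enriched cells show little difference on either day. I'll therefore specify whole PBMCs, day 3, and a five-hour challenge at the assigned oxygen level. Running the same donors in both chambers should give similar background-subtracted ratios below 1.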